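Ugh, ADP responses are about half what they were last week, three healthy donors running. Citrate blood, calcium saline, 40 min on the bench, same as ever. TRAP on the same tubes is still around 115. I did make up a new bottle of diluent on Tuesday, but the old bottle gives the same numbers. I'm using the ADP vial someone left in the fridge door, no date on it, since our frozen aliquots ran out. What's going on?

It's almost certainly that undated ADP vial. ADP degrades in solution, and the reconstituted reagent is generally only good for about a week in the fridge. Normal TRAP says the platelets and analyser are working, and you've already cleared the diluent.

Reconstitute a new vial and run it beside the fridge one on the same blood, at the same time. For the standard Multiplate reagent, use 1.0 mL of purified water to make 0.2 mM, then add 20 µL per test for about 6.5 µM final.

1. If fresh ADP restores the response, the old vial was degraded or made up to a different strength. Bin it, and repeat those three donors' ADP tests on fresh blood.
2. If both are low, check the stock concentration and pipette volume against last week's, then try another lot.
3. If another lot is also low, look for a change in collection, such as new tubes, underfilling or rough transport, since ADP responses suffer sooner than TRAP. Retesting one of last week's good donors will help here.

If you have no new vial, borrow an in-date aliquot or make a 0.2 mM stock from ADP powder to check the diagnosis. Don't just add more of the mystery stuff, as you won't know the dose. Freeze the new batch in dated, single use aliquots at −20 °C or below, and use them within four weeks unless the insert says otherwise.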